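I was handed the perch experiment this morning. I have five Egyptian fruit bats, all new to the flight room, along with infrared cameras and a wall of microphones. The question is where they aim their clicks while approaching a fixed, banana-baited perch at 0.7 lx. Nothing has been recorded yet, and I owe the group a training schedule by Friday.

My first thought was to use 0.7 lx throughout. But these animals have to learn the location before they can return to it, and in that gloom they may not learn it in the time I have. They probably pick up the layout by eye. My question concerns a familiar target, so I can afford to let them see it.

I'll start at about 28 lx, with the perch position taped and sealed-off banana elsewhere in mesh pots as an odor control. Free flight comes first, until they find the food. Then I'll vary the release points and give three-minute rests after landings. Once a bat scores 80% two days running, it goes to 0.7 lx in the unchanged room and must earn that score again before I record.

I'll accept landings after circling and tally direct ones separately, or I could reject trained animals.

Support for this is limited, so I'll leave the dates flexible and plot individual progress. I also mustn't call the flights sonar-only, since some vision may remain.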